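The lectin IB4 is meant to count microglia in mixed rat brain cultures. It stains round, activated cells brightly, but branched ones can fade into the background, so activation can pass for proliferation. My general note is that a probe favouring one form turns changes of form into apparent changes of amount.

Now for my own blot.

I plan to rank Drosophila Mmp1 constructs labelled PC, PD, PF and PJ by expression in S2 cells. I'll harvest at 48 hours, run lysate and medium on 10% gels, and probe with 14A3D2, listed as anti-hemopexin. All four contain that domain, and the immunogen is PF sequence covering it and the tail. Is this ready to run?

My antibody corresponds to the lectin, and my isoforms to the cell shapes. 14A3D2 is known to detect PF and PC but not PJ, so I would rank PJ last however well it was expressed.

Unlike cell shapes, my forms can be compared on paper. I need to translate each construct and align it against the entire immunogen, ignoring the labels. PD and PF, like PG, encode the same protein. PC shares roughly 30 further residues with it beyond the domain, absent from PJ, so the epitope is probably there. I'll tag the three distinct proteins, placing PC's tag just upstream of its anchor signal, include empty vector, and rank them by anti-tag signal, with 14A3D2 in a second fluorescence channel.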